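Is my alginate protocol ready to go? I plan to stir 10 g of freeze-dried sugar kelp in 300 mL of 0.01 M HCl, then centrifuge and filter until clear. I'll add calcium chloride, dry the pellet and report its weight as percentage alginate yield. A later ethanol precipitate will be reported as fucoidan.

Best answer: People will ask about kelp particles carrying over, but your clarification deals with those. Look instead at where you convert a whole total into one substance. Anything else feeding that total gets counted, and the answer comes out high. Pharmacologists face this when they equate a drug's disappearance with metabolism, although some vanishes without being metabolised, for reasons still unclear.

For you, the extra is whatever else calcium brings down, so you would report a good yield from an acid that releases little alginate.

It isn't ready yet. That pellet can be mostly non-alginate, with more fucose than mannuronic acid. Data are scarce, but you could be out severalfold, even tenfold or more. Your "fucoidan" may also contain alginate that calcium missed.

Hydrolyse both precipitates and measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography, running a known alginate for recovery. Each one's alginate is its mass × the corrected sum of uronic acid fractions × 0.907. Until you have those numbers, call the pellet "CaCl₂-precipitated solids, alginate content undetermined".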